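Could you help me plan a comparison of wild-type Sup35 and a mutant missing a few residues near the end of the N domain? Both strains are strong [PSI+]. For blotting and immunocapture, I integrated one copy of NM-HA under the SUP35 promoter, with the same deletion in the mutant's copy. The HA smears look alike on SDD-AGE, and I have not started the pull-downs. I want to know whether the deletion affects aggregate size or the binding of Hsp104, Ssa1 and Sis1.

The usual approach is to treat NM-HA as a passive label, but the fragment joins the aggregates and can erase the difference you are looking for. Single-copy expression, the native promoter and a matching deletion do not prevent this, and more replicates would only reproduce a false negative. For now, you can report only that there is no detectable difference in the presence of NM-HA.

1. Start with strains that lack NM-HA. Confirm equal Sup35 levels, run SDD-AGE and probe with an antibody that recognizes both proteins. This step matters most, because your claim about the deletion rests on this pair.

2. For the pull-downs, make tagged full-length Sup35 matching each strain's allele. Put HA between the M and C domains.

3. Run those strains beside the untagged pair. Keep the tag only if it preserves the direction and rough magnitude of any difference.

4. Heat lysate aliquots in SDS at 53°C and 100°C, and measure the Sup35 entering an SDS-polyacrylamide gel. The soluble fraction, s, is the 53°C signal divided by the 100°C signal. Capture the validated protein and calculate binding for each chaperone as co-captured chaperone / [captured Sup35 × (1 − s)]. This keeps soluble Sup35 out of the denominator.

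5. If the shift is small or absent, test seed recovery in the untagged strains. Grow them in 3 mM guanidine hydrochloride for about 12 hours, stopping before they are cured, then wash and count seeds over time. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble protein indicates impaired fragmentation. Steady-state counts can miss this, while a weakened Hsp104 allele can make it clearer.

Your smears may still overlap. Masking is established for only one deletion, in strong [PSI+] and one background, so let the first step settle your case.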